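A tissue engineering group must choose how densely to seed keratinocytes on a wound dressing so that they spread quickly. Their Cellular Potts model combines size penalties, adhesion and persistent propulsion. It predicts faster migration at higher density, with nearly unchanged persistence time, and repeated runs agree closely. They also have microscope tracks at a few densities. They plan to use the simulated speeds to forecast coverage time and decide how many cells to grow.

Question 1. What must be settled before these speeds enter the forecast?

The group must establish whether crowded model cells remain whole. A Potts cell is a set of labelled pixels, and size penalties do not guarantee that they stay joined. Driven cells may split and cross through their neighbours, making dense seeding look better than it is. Faster movement without longer persistence fits this possibility. Close agreement between runs offers no protection, since they all share the same rules.

Question 2. How should they test it?

They should view dense runs with a different colour for each cell, count connected components with periodic boundaries taken into account, and graph the fragmented fraction against density. Most importantly, they should redo every density with a connectivity constraint as the only change. The predicted benefit of crowding may become a penalty.

The constraint refuses some moves, so they must verify that single cells still migrate realistically and retune them if necessary. The size of the error is not established, so the comparison should span plausible propulsion strengths and contact energies. A gain that is lost along with fragmentation must be dropped from the forecast. One that remains can be traced by deleting adhesion and other terms in turn.

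Question 3. When can the model inform the seeding decision?

It becomes useful once intact cells reproduce the microscope data. Using each field's observed density, the group should exclude equilibration and measure speed over roughly 50 Monte Carlo steps. They should calculate C(τ) = ⟨e(t)·e(t+τ)⟩ from unit movement directions e, fit φ·exp(−τ/τp) without lag zero, and examine the fit. Speed, persistence time τp, clustering and neighbour alignment should all be compared.

If these disagree, microscopy should guide additions. Pseudopods that pull and adhere at their tips are one candidate, although support is qualitative and limited to one cluster-forming line. Until the model matches, the measured tracks should guide seeding.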